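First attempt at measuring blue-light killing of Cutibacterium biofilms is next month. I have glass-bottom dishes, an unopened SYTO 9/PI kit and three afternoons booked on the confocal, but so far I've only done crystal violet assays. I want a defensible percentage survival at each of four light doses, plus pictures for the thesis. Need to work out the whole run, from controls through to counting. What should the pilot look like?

Base survival on colony counts and use SYTO 9/PI for pictures, since membrane damage doesn't reliably track killing.

Grow biofilms anaerobically for 72 hours. Try 25, 50, 100 and 200 J/cm² in PBS, measuring irradiance and temperature at the dish. Include dark controls matched for air exposure and a 70% isopropanol killed control. Scrape, disperse and plate duplicate dishes, incubate anaerobically for five to seven days, and divide treated CFU by dark CFU.

Stain separate dishes with 1.5 µl of each dye per ml of saline for 15 minutes. Spend afternoon one fixing settings on untreated, killed and single-stain controls, and the others imaging five preselected stacks per dish, for red and green biovolume in BiofilmQ. If killed cells stay green, check at your highest resolution for hollow rings, which count as damaged. SYTO 9 can outline apparently empty cells that PI misses, though this may not apply to Cutibacterium.

Practise the plating beforehand, and use three independent cultures for final figures.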